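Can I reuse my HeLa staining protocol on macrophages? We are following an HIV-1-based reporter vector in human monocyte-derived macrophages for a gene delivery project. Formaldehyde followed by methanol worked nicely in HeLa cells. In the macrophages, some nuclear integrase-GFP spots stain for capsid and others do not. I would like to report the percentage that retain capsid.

Validate it first, because CPSF6 can hide nuclear capsid in macrophages. Methanol or the CPSF6 competitor PF74 suffices in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells require both, so protocols do not transfer automatically.

Compare no treatment, PF74 on live cells (15 µM, 1 hour), ice-cold methanol after formaldehyde (10 minutes), and the combination. Choose the briefest pulse that works. Count nuclear spots against DMSO, since reports of spot loss conflict. PF74 can also open and relocate capsids, so omit it when assessing integrity, DNA exposure or location.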